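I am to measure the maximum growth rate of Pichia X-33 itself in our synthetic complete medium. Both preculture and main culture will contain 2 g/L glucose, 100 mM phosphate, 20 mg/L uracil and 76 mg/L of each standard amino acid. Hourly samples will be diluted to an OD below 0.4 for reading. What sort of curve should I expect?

The obvious worry is detector saturation, but dilution takes care of that.

More interesting is that I am taking a familiar strain's health on trust, when an inherited defect could set its pace. X-33 has one, His4 C557G, which slows growth without histidine. It also has over 70 other mutations from GS115, so a wild-type value would call for Y-11430. My question, though, concerns X-33.

The weak enzyme limits growth only when cells must make their own histidine. My glucose should yield about 1 g/L of dry cells, needing 10–15 mg/L histidine. Both cultures already contain at least five times that.

I therefore expect an ordinary exponential phase at this strain's maximum for the medium, ending as glucose runs out. I will run it as written, fit the straight part of ln(OD) against time, and report the strain and recipe with the slope.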